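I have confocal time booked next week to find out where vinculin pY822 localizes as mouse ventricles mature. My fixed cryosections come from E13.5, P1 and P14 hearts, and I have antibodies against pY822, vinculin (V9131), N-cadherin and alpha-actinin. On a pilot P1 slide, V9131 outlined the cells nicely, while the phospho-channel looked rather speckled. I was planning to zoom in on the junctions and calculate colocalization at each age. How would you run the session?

Keep whole cardiomyocytes in the frame, because those speckles are probably your result. In young mouse myocardium, most pY822 appears as cytoplasmic puncta that V9131 leaves unstained. Switching to V4505 will not help. Phosphorylation might reshape vinculin and obscure their binding sites, but this has not been demonstrated. Colocalization therefore cannot tell you whether the staining is genuine.

Before the session, stain newborn Y822F heart alongside wild type if you can obtain it. The speckles should vanish in the mutant. Failing that, use phosphatase treatment and an independent pY822 antibody, which are less conclusive.

At the microscope, collect high-magnification single planes with identical settings across ages. Save separate channels, merges and insets covering both interior and border.

For analysis, define myocytes with alpha-actinin and junctions with N-cadherin, and derive thresholds from your negative control. Report background-subtracted pY822 over the whole myocyte area. Then divide mean junctional by mean cytoplasmic intensity, where values below one indicate cytoplasmic enrichment.

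Expect strong staining at E13.5, plenty at P1 and little at P14. Confirm that trend with phospho-to-total ratios on denaturing immunoblots.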